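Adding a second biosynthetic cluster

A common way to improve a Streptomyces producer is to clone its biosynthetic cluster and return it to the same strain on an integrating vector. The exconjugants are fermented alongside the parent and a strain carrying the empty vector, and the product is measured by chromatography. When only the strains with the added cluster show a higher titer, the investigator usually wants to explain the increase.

Integration changes both the number of clusters and their chromosomal context, and an empty vector cannot distinguish these effects. Before crediting dosage, delete the native cluster and place a single copy at the integration site. If this strain produces as much as the two-copy strain, relocation is sufficient. If it only matches the empty-vector control, dosage is supported. A value in between suggests both. Evidence for relocation gains is limited and varies among laboratories, so test each background. Until then, report that copy number, location or both may explain the increase.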